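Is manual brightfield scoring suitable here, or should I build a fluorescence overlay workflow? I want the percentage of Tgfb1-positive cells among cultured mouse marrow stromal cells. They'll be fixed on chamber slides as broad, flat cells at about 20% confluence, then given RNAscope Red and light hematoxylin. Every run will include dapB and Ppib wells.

Most people would ask about nonspecific dots, but your dapB wells will reveal those.

You are also reading one colour in the presence of another, which loses weak positives if the darker colour fills the available space. In intact marrow, crowded nuclei hide dots in small cells while megakaryocytes stand out, so negatives need checking through TRITC/Cy3, where the red product fluoresces.

Your cells come from marrow, but they will be large and well separated, with wide stretches of pale cytoplasm and no neighbouring nuclei in the way.

Go with brightfield. Select fields systematically across each well, count dots per cell at 40×, and set your cutoff from dapB. Provided that Ppib confirms preserved RNA, report the percentage above that cutoff.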